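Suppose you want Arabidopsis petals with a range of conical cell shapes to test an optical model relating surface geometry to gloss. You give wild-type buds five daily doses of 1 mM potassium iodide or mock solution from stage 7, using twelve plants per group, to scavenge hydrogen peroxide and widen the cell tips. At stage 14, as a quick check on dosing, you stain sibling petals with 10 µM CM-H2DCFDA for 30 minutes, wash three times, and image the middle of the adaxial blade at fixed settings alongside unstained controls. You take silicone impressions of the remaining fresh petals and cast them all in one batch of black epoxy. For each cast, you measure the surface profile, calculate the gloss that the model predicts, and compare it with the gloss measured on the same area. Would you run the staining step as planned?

Iodide quenches fluorescein-type dyes, so a dimmer treated petal could in principle reflect an effect on the dye instead of less peroxide. How much quenching could I get here? It depends on collisions during an excited state lasting about four nanoseconds, and halving the signal takes iodide on the order of 100 mM. At 1 mM, I would lose about one percent. Even if all five doses accumulated to 5 mM in the tissue, the loss would be around five percent, before allowing for petal growth, the staining bath and three washes. That is too little to mimic a convincing drop.

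The probe has other limits. It responds to several oxidants, and its brightness depends on uptake, esterases and peroxidases, so I cannot read it as a peroxide concentration. For a rough dosing check, though, I am comparing the same region at the same stage with the same loading time and settings, and the unstained petals show me the autofluorescence. The effect of iodide might also fade between the last dose and stage 14, so equal staining would not prove that the treatment had failed while the cones were forming.

Could a misleading stain carry through to the optical result? The stained petals are siblings, so the dye and washes never touch a surface that I cast. Any change that iodide makes to pigment or internal scattering is left behind when I copy the surface into one batch of black epoxy. Most importantly, each prediction comes from a measured profile and is tested against gloss from that same area. The test holds whether the tips widened through peroxide scavenging or by some other route, and if they fail to widen, the profiles will show me directly.

I am unsure how large a staining difference I will see, but confident that it cannot distort the comparison of geometry with gloss. A more specific peroxide assay would add work to support a mechanism I am not testing. I would run the staining step as planned.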